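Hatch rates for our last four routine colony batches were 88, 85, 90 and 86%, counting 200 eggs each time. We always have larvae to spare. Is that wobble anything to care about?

No, that's ordinary sampling noise around a healthy hatch rate. Your average is about 87%, and with 200 eggs per count, chance alone will put most results between roughly 82 and 92%. All four sit comfortably inside that range.

With larvae to spare, carry on as you are. I'd only look into it if a batch fell below about 80% and a recount agreed, or if several in a row drifted steadily downwards.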